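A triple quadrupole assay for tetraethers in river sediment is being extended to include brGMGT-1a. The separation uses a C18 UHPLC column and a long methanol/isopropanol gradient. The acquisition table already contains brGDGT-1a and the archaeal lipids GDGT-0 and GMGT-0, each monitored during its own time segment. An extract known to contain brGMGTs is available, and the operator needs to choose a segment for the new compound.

Set the segment to cover brGDGT-1a and at least the full minute after it, with a generous margin. The likely signal is a pair of maxima trailing brGDGT-1a by around 0.4 and 0.7 minutes. Do not copy the offset between GMGT-0 and GDGT-0. That bridged isoprenoid emerges a few minutes early, and a segment placed by analogy could close before brGMGT-1a arrives, leaving no data to recover.

Before fixing the table, inject the known extract and monitor m/z 1020.0 throughout the run, with m/z 1022.0 marking brGDGT-1a. This check matters because the expected spacing comes from a single chromatographic method, and your column may shift or merge the maxima.

Next, collect product-ion scans at each candidate. The singly cyclised brGDGT-1b has an identical precursor mass but readily sheds an entire alkyl chain, a loss that the bridge suppresses. Include both maxima in the integration once confirmed. At unit resolution, an isotope peak of brGMGT-1a also enters the 1022.0 channel, so check any substantial overlap on a high-resolution instrument.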